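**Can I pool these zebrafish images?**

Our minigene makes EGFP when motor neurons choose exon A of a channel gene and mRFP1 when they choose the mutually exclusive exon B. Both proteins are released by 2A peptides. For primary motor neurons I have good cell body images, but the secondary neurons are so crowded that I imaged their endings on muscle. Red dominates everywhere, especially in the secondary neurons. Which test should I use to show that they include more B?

**Best answer:** No test can show that yet, because cell type and compartment change together in your data. Although splicing is nuclear, soluble reporters need not give one ratio throughout a neuron. In larval fly motor neurons, terminals can favor the dominant exon more strongly than somata, which would mimic your result. That evidence covers one gene, so check it in fish.

First, image the primary neurons' terminals so that you can compare terminals with terminals. Label more sparsely to get somata for both types too.

Next, repeat with the colors exchanged and the settings fixed. Let R1 be red/green with B red, and R2 be green/red with B green. For each cell type and compartment, the molar B:A reporter ratio is sqrt(R1 × R2). Red's relative detection efficiency, sqrt(R1/R2), should agree between cell types.

Finally, calculate D = log2[(terminal B/A)/(soma B/A)] for each construct, using fish as replicates and two-sided tests. A color artifact flips the sign between constructs, while a shift tied to the exon keeps it.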